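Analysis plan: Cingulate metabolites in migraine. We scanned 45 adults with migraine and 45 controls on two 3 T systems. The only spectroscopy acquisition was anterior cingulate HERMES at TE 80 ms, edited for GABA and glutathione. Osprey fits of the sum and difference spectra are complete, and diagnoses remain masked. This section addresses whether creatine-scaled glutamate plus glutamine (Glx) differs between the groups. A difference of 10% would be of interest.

Glx will be exploratory, because neither HERMES estimate dependably preserves the participant ranking given by short-TE PRESS. We will not rescale values into PRESS equivalents or pool estimates.

We prespecify the GABA difference spectrum, with the sum as a sensitivity analysis. Both use every transient, but adult sum Glx typically has the larger coefficient of variation (CV), roughly 20–25% against 10–15%, and can vary with linewidth. Lower variability does not establish accuracy.

Because reports from other laboratories are mixed, the analyst will verify this ordering before unmasking. For each scanner, the analyst will calculate both CVs as SD/mean, correlate each estimate with linewidth, and review frequency drift, which alters Glx co-editing.

We will regress Glx on diagnosis, linewidth and scanner, and compare spectral quality between groups.

For 80% power at two-sided α = 0.05, each group needs about 16 × (CV/d)² participants. With d = 10%, assumed CVs of 15% and 25% require 36 and 100, so a null sum result would be weak evidence. Confirmation will require same-voxel short-TE PRESS.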